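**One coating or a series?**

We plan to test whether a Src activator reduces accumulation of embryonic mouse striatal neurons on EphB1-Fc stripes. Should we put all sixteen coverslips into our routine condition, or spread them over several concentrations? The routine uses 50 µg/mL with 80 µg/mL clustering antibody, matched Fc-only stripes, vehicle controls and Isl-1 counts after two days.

**Best answer**

People will worry about cells sticking to the antibody, but your Fc-only stripes cover that.

Relying on one habitual test strength can mislead when it was validated on an easier target. An antibody that types a receptor on donor cells can barely stain engineered lines, probably because they carry less of it. Likewise, the 10 µg/mL EphB1-Fc that repels interneurons leaves striatal neurons looking unresponsive.

That trap needs a borrowed dose, however, and yours is the one at which striatal neurons themselves accumulate. You have a response for the drug to reduce.

Keep your routine condition. Divide the coverslips equally among drug and vehicle on EphB1-Fc and Fc-only stripes, use independent cultures, and compare striatal preference scores.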